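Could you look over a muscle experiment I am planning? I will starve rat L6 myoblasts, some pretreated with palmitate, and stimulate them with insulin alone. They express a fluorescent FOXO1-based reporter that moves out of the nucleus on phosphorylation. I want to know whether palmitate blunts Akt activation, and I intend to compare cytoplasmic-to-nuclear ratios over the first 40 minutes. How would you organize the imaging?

Start with a pilot to learn whether those 40 minutes measure Akt. In starved human MCF10A mammary cells given epidermal growth factor plus insulin, a FOXO1-based reporter is specific for Akt only after roughly an hour. That is not established for myoblasts given insulin alone, but if it carries over, you could attribute a palmitate effect to the wrong kinase. Cutting the hour blindly would cost you the very response you want.

Pretreat starved cells, with and without palmitate, for 30 minutes with vehicle, your working dose of the Akt inhibitor MK2206, or a several-fold higher dose. Add insulin and image every 5–15 minutes for 2–3 hours. Include wells that receive only medium. Then read the traces in this order.

1. If medium alone raises the ratio, correct your handling and repeat the pilot.
2. If the working dose abolishes the whole early rise seen with vehicle, confirm with a second Akt inhibitor, ipatasertib.
3. If only the higher dose abolishes it, suspect that your working dose is too low, and again confirm with ipatasertib.
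4. If a rise survives both doses, or survives ipatasertib, note when it subsides in the inhibited cells. Measure phosphorylation of the Akt substrate PRAS40 to verify the blockade before you blame another kinase.

Should the early rise fail this test, the first thing to try for the initial response is an immunoblot for phosphorylated Akt or PRAS40, although you would lose the ability to follow individual live cells.

For the imaging, let the pilot decide. If both inhibitors remove the early rise, keep your 40-minute comparison. Otherwise, choose a window after the surviving rise subsides, in which each titrated inhibitor suppresses the response, and compare the cells' median ratios there.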